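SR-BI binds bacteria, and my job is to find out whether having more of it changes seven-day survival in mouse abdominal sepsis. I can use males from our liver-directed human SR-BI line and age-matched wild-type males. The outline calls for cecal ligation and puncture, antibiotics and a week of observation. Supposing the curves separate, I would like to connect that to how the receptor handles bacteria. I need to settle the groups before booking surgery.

Two groups won't be enough. Males like ours begin with almost bare adrenal lipid stores and reach only about 60% of wild-type corticosterone in early sepsis, despite minimal adrenal expression. I'll check serum corticosterone in both genotypes at 24 hours, at the same hour of day, and give each genotype a steroid arm and a vehicle arm.

Straight after puncture, I'll inject 6α-methylprednisolone at 1.6 mg/kg and fludrocortisone acetate at 40 µg/kg under the skin, in 20 mL/kg saline with 3% dimethyl sulfoxide. Four daily half doses follow. Each genotype's vehicle arm will be its yardstick, because worse survival in treated controls could also erase a gap.

Is this sure to work? I can rely on the combination to improve overexpresser survival markedly, although around half will still die. The four-arm layout is a first design to try, since what this regimen does to wild-types isn't established. And because steroids dampen inflammation too, a benefit won't prove the cause is solely adrenal.

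I'll book a small pilot with all four arms first.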